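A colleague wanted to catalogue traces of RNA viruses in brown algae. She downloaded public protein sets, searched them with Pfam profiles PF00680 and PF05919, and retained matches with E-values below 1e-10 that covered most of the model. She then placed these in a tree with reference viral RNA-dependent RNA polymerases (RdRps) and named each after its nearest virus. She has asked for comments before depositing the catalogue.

The viral names are premature. Both profiles have been trained partly on reverse transcriptase (RT) relatives, including group II intron proteins, so an algal RT can give a long, highly significant match. The tree cannot expose this, because with only viral references every candidate must land beside a virus.

The essential revision is to let an RT model compete for each protein. She should infer a tree from each profile's source alignment, identify RdRp and RT groups from their characterized members, and build a profile from each group, holding some known examples back. She should then subtract every candidate's RT bit score from its RdRp bit score and retain clearly positive values. The withheld examples will show which margins are too close to call. An alignment without RTs needs no splitting, though candidates still need comparing against RTs.

Afterwards, she should remove anything that BLAST strongly matches to RT or PalmScan calls RT-like, require two further kinds of RdRp evidence, and redraw her tree with RT references included.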